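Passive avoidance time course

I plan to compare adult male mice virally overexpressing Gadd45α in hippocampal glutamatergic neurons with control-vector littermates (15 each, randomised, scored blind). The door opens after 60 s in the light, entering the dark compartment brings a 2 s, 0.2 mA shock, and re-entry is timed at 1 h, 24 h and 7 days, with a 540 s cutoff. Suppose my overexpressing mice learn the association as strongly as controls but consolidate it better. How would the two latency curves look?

Let's put time along the bottom and latency up the side, then ask whether anything besides memory could separate our curves. The vector, surgery and anaesthetic can all affect the hippocampus, but both groups get them. They also share the light, handling, cleaning agent and grid, where dampness changes shock delivery but has no reason to favour one group.

What about the shock itself? If overexpression made 0.2 mA feel worse, we could mistake stronger training for better memory. But our manipulation is confined to hippocampal neurons, so a sizeable change in foot sensitivity is unlikely. It should also show up at 1 h and amount to stronger learning, which we have assumed away. Noting flinches and vocalisations during training is enough of a check.

The tests also do a second job, because a mouse that re-enters without a shock gets a little extinction training. If we retest the same animals, that will lower later latencies somewhat, and may widen the gap because controls enter more readily. Two brief exposures are unlikely to erase the memory or create the whole difference, though day 7 will reflect retention plus some retesting.

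Finally, could the cutoff hide an improvement? Most controls would have to sit out the full 540 s. A single 0.2 mA shock is mild, so we should have room above them.

So we draw both groups with similarly short latencies at training, rising together to about the same level at 1 h, when performance depends mainly on acquisition and short-term memory. At 24 h the curves separate, with the overexpressing mice waiting longer. By 7 days the controls have drifted back towards their training latency, while the overexpressing mice stay higher, even if they also decline. Overlap early and separation later is the pattern we expect from better consolidation.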